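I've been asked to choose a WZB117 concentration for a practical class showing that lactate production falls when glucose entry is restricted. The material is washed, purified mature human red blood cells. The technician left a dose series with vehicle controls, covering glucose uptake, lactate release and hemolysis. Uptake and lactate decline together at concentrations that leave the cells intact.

A hasty pick would, in respiring cells, risk crediting glucose restriction with effects of lost respiration. Activated human CD4+ T cells are the example I remember: WZB117 lowers their oxygen use from 1 µM, while complete glycolytic block takes nearly 100 µM. That isn't seen everywhere, so with such cells I'd check by titrating against both rates, knowing I might find no selective dose.

These are mature red cells, though. They have no mitochondria and make their ATP by glycolysis, so there is no mitochondrial respiration for the drug to depress. An oxygen consumption series would add nothing to this decision, and the technician has already measured uptake directly.

I can choose in the ordinary way. I'll express uptake and lactate release as fractions of vehicle, then take the lowest concentration that clearly reduces both without raising hemolysis above the control. I'll run it once with the cell density, glucose concentration and incubation time the students will use, keeping the solvent equal between tubes, and put that concentration in the handout.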